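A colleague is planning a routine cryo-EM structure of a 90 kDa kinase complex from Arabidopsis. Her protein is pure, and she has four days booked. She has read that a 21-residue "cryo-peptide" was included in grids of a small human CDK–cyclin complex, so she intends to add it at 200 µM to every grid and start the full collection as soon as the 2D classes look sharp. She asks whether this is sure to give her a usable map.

No, it isn't. The danger is extreme preferred orientation, in which missing views smear the map despite pure protein and sharp classes. That occurs with truncated human CDK11B–cyclin L2–SAP30BP, and it is a risk for her plant complex. The peptide belongs to a workable recipe for the human protein, but its own contribution is unproven even there, and another particle's surface may respond differently.

Her plan needs a control and a 3D check. She should freeze one batch in one session, with and without 200 µM of that exact peptide, making at least two otherwise identical grids of each. She should then record about 500 movies per grid in similar ice, run live 2D classification and 3D refinement, and compare angular distributions and directional Fourier shell correlation at equal particle numbers. This takes hours and could save her four days.

If plain grids cover enough views, she should omit the peptide. If only peptide grids do, she should use those. If neither does, she should try detergent, a support film, another construct or tilting.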